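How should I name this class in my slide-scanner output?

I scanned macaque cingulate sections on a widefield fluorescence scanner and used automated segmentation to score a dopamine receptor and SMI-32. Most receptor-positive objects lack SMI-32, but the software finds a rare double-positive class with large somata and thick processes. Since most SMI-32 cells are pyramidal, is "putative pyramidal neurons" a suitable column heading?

Use "large SMI-32-positive neurons of undetermined type" for now. SMI-32 also marks some large multipolar cells, probably interneurons, and your rare class could consist entirely of them. The evidence for these cells is limited, so inspect your own. Revisit their coordinates with confocal stacks, and require a pyramidal soma with a dominant apical dendrite pointing toward the pia. Also stain adjacent sections for neurogranin and the receptor, keeping the receptor protocol the same. Write "pyramidal" only if both tests support it. Multipolar shape without neurogranin overlap indicates probable interneurons, while conflicting results remain unresolved.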